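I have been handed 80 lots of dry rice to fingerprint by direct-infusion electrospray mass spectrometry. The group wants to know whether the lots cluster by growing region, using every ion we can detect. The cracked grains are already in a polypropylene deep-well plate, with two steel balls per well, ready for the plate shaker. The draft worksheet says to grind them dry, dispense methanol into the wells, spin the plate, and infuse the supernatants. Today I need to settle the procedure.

Steel balls scratch plastic during dry grinding, and methanol pulls contaminants out of the damaged surface. That applies to my wells just as it does to tubes, and I cannot count on a sturdier plate to prevent it. With no chromatography, those contaminants will enter the spray alongside every rice compound and may suppress its signal. Deleting background ions afterward would not bring that signal back.

So the flour has to leave the plate while it is dry. I will lift the loose powder from each well into a clean, tared tube, leaving the balls behind and neither scraping nor rinsing the well. I will weigh it and only then add methanol. Some flour will stay behind, which I can correct for by dividing each intensity by the transferred mass.

Blank wells will get balls, shaking, and a mock transfer. The evidence for this precaution is thin, and I do not know how much this plate sheds, so I will also extract some blanks in their wells and compare ion counts and total signal. Since debris can follow the flour, I will check the rice spectra for polymer series too.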